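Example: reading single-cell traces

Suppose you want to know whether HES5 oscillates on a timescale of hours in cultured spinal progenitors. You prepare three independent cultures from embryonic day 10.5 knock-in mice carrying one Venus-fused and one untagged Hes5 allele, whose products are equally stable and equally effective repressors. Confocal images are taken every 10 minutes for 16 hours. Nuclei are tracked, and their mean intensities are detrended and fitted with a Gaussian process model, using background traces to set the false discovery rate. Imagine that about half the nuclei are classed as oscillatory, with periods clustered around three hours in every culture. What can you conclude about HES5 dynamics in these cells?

Let's imagine our conclusion turned out wrong despite three agreeing cultures, and ask which shared step could have misled us.

We might suspect the single tagged allele. If tagged and untagged HES5 behaved differently, their proportions could change the feedback timing, and our background traces would never show it. But the products are equally stable and equally effective repressors, so the loop responds to their sum just as it would to untagged protein. Both alleles receive the same repression, and Venus samples that shared rhythm. Seeing only half the protein costs us signal, while Venus maturation delays and softens the peaks. Neither changes their spacing.

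Could the analysis have created the rhythm? Detrending can make slow, random fluctuations look wavelike, and background traces lack the fluctuations of real gene expression. That would matter most if the detrending timescale were close to three hours or we had only a cycle or two. Here we have about five cycles with 18 points each, and the usual Gaussian process test compares an oscillatory model with an aperiodic, correlated one. Borderline nuclei could change class, but with ordinary detrending well above the period, an artefact is unlikely to explain half the population.

So we can conclude that HES5 levels oscillate with a period of about three hours in roughly half of these cultured progenitors, and tagging one allele gives us no reason to adjust that period. The fraction is what we detected at this threshold over 16 hours, so the remaining nuclei may include weak or intermittent oscillators.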